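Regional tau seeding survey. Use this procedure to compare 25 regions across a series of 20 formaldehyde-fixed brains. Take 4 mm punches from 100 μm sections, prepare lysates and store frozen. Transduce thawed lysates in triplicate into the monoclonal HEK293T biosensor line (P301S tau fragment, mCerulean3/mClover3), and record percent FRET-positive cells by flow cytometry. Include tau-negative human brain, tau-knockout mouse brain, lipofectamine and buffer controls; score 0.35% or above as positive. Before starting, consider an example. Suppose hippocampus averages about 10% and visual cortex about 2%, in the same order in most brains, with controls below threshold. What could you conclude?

Let's follow a tau seed. It sits in a tightly packed fibril, gets cross-linked by formaldehyde, and is then broken out of the tissue, frozen and thawed. Fixation may reduce recovery, but the amyloid core is tough and can still template. One thaw might fragment or clump some seeds, yet both regions get the same treatment. To create our pattern, freezing or drift between runs would have to favor hippocampus about fivefold in brain after brain, which is implausible with ordinary handling.

Next, the seed enters a biosensor cell and recruits tagged tau, producing FRET. Could lysate or lipofectamine do that alone? Our negative brains and reagent controls stay below 0.35%, while even visual cortex reads nearly six times that threshold.

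Finally, we count positive cells, which is an indirect measure of seeds and can flatten at high doses. That would tend to compress the gap while preserving the order.

So we can conclude that both regions contain seed-competent tau on average, and that hippocampus consistently has more recoverable seeding activity per equal-sized punch in this series. We would need a dilution curve to turn 10% versus 2% into a ratio of seed amounts. The order fits earlier hippocampal involvement, though it does not itself demonstrate spread.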